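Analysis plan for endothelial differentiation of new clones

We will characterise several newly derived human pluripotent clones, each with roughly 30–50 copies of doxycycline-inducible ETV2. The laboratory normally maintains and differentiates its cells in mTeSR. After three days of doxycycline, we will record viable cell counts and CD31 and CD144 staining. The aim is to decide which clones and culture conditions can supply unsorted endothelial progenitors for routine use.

A hasty ranking in mTeSR alone could reject good clones for a shortfall that belongs to the medium. High-copy cells reach about 80% CD31+CD144+ in mTeSR and about 30% in LaSR, but over 95% in plain DMEM/F12. Induction medium will therefore be the main variable.

1. We will seed matched Matrigel-coated six-well plates with 2 million single cells per well, within the working range of 1–3 million, in mTeSR with 10 µM Y-27632.

2. After 24 hours, we will confirm near confluence and rinse. Half the wells will receive plain DMEM/F12 without serum or growth factors, and half will receive mTeSR. Both media will contain 1 µg/mL doxycycline and be replaced daily.

3. We will keep the plain medium free of insulin, which lowers purity. Advanced DMEM/F12 contains insulin and will not be substituted. ITS and standard B-27 will be omitted as a precaution.

4. At 72 hours, we will harvest with Accutase, count and stain. Purity will be the double-positive fraction of live cells. Yield will be that fraction multiplied by the live count, divided by the number seeded. We will report both, because it is unresolved whether plain medium converts more cells or removes those that fail to convert.

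5. We will adopt plain medium for any clone approaching 95% purity, adding wells if cells are few. Otherwise we will retain mTeSR where it does better. If both media do poorly, we will check confluence, ETV2 induction and copy number.

6. Since cell numbers decline in plain medium, we will replate at about 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, feeding the next day. After two days, we expect about 99% purity and roughly four cells per starting stem cell.

Each clone will enter routine use with the medium chosen in step 5, and production runs will be sized from its yield after expansion.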